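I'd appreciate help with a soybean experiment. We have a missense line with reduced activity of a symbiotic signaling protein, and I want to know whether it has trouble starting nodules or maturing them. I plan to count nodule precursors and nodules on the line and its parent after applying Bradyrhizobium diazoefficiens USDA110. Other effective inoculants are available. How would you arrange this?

Add a second effective strain, applied separately to both lines. In Medicago truncatula, the weak mutant nsp2-3 lags early with Sinorhizobium meliloti 1021 but not visibly with S. medicae WSM419, while wild-type timing matches and later defects remain. Whether soybean shares this behavior isn't established, but if so, your choice of inoculant could decide between "starting" and "maturing". Compare mutant with parent within each strain on days 4 and 10 after inoculation, and again on day 18 or later. Report each strain's result, calling any gap that changes strain-dependent.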